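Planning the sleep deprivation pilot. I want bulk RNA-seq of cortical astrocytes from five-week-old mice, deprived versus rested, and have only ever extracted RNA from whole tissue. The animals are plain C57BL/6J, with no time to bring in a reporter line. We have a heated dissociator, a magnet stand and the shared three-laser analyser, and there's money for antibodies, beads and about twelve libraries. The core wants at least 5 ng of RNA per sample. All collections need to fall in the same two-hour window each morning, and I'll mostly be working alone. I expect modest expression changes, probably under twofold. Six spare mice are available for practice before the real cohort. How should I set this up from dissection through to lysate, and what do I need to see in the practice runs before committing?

I'd use ACSA-2 beads, six mice per group, collecting one deprived and one rested mouse each morning in alternating order.

1. Dissect cortex cold, removing meninges and white matter.
2. Run the Adult Brain Dissociation Kit (37°C, 30 minutes) with actinomycin D (5 µg/ml) to limit artefactual transcription.
3. Keeping everything cold, remove debris, block Fc receptors and deplete with anti-O4 beads (15 minutes). ACSA-2 can co-capture oligodendroglia, which myelin beads may miss.
4. Label the flow-through with ACSA-2 beads for 15 minutes and select on MS columns.
5. Reserve a flow aliquot, lyse in 350 µl RLT Plus with mercaptoethanol and freeze at −80°C. Extract everything together using a micro kit.

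Practise on three pairs, splitting one suspension to check whether depletion helps at this age. Commit if you consistently get 10 ng RNA, RIN above 7, about 85% purity, under 10% O4-positive cells and strong Plp1, Cx3cr1 and Rbfox3 depletion, with similar timings. Check O4 in both groups, since unequal carry-over can mimic modest expression changes.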